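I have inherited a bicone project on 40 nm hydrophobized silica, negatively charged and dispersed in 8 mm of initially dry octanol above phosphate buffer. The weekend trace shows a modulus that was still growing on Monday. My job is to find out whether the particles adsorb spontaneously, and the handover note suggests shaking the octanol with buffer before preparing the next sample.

Wetting the oil first could backfire. Dissolved water may clump my particles, dropping them onto an interface that repels them, and the bicone would read that pile as film. The evidence for this is indirect, so I'll check. I'll track haze and supernatant concentration for a weekend in dry, partly wet and saturated octanol, plus dry octanol over buffer, matching the cell's material and depth. If water speeds settling, I'll use dried oil and keep only data preceding appreciable deposition. I'll judge adsorption separately, by whether pendant drop tension falls below a particle-free blank with impurities excluded.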